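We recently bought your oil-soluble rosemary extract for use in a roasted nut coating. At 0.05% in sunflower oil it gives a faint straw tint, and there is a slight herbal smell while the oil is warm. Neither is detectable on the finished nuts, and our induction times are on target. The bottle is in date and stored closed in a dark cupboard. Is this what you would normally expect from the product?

Yes, that is normal for an oil-soluble rosemary extract. The faint straw tint comes from small amounts of natural plant pigment, and the herbal note comes from traces of aroma compounds that are more noticeable when the oil is warm. Your 0.05% dose is a typical use level, and with induction times on target and nothing detectable on the finished nuts, there is no reason to change it.

Your storage is right too, so keep the bottle tightly closed, dark and at the temperature on the label. If the label calls for shaking before use, do so, as the active components can settle in some liquid grades.

Colour and aroma can vary a little between lots of a natural extract. When you open the next one, a quick comparison in the same oil at the same dose, alongside your usual induction time check, is all you need. For now, you can carry on with production as it is.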